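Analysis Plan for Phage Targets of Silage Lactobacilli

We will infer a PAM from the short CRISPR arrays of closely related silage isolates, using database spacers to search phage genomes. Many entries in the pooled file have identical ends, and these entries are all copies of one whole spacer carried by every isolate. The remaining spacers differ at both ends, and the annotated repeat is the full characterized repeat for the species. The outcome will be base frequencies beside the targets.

Shared ends call for new boundaries when they occur across otherwise different spacers and represent a piece of the repeat. CRISPRCasdb's annotation of one Leptospira interrogans serovar Lai cluster has this defect, which can cost full-length matches and conceal the PAM. In our file, the matching ends come solely from a single spacer listed many times. They are authentic spacer bases, and the repeat is intact, so there is nothing to reassign.

We will reduce identical spacers to one query each, recording which isolates carry them, and orient all queries by the repeat. We will search both phage strands for full-length matches with at most two mismatches. Matches inside CRISPR arrays will be excluded, and identical targets with identical flanks will count once.

Ten bases will be extracted from each side of every target in the spacer's orientation. We will report base frequencies by position, together with the number of distinct spacers contributing. All searches and flank coordinates will use the database boundaries unchanged.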